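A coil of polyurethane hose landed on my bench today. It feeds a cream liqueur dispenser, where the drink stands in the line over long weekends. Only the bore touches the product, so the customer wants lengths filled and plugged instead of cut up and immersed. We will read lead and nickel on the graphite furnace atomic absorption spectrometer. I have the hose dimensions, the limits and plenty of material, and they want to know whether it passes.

Most people would fill it with 3% acetic acid and stop there, since acid dissolves metals. With elastomers, though, 50% ethanol can draw out far more nickel or lead, for lead sometimes over a hundred times more. Neither filling the hose nor using a furnace changes that, so a comfortable acid pass could hide a failure.

I will therefore fill separate replicate lengths with each liquid. Ethanol stands in for the dairy and alcoholic product. Acid stays because it usually takes out more zinc and aluminium, and from some formulations more lead too.

I will record the wetted area and fill volume, then hold the lengths at 40 °C for ten days. A 24-hour test only covers contact up to a day, and lead can appear late in ethanol. Blanks of both liquids, in contact with the same plugs, will go through everything and give each liquid its own quantification limits. I will also weigh drained, blotted spare lengths at the start and on days one and ten. A large gain that later shrinks suggests degradation, although a steady weight cannot clear the hose.

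For ICP-MS I would add ruthenium, dilute tenfold with 3.5% nitric acid, sonicate at 70 °C for 90 minutes to remove ethanol, and restore the volume. Our furnace reads one element at a time, so I will keep that preparation but replace the ruthenium correction with weighed dilutions and spike recoveries. I must check that I can still quantify below the limits.

For each metal, the higher of the two results decides. The filled bore already has the area-to-volume ratio of a standing line, so no scaling is needed. I will repeat anything borderline. How well ethanol mimics this drink is uncertain, so a failure that would cost the customer the hose gets confirmed in the liqueur itself.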